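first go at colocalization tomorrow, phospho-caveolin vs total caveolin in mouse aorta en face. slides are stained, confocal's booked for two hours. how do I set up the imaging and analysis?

Take sequential, unsaturated z-stacks of the endothelium and measure Pearson's correlation per cell.

1. Use a 60x or 63x oil objective, a 1 Airy unit pinhole, roughly 80 nm pixels and 0.3 µm steps.
2. Find the endothelial nuclei above the autofluorescent elastic lamina.
3. Spend 30 minutes setting gain on your brightest slide and checking any single-stain and secondary-only controls, then lock the settings.
4. Collect about five fields per aorta from matching regions, chosen on total caveolin.
5. In Fiji, subtract background and run Coloc 2 on outlined whole cells in unprojected slices, excluding elastin. Rotate one channel 90° to estimate chance overlap, and average per mouse.

Also measure whole-cell phospho and total intensities if you're asking whether phosphorylation changes. Total antibodies can miss a phosphorylated pool in fixed tissue, so poor overlap needn't mean failed staining. If yours overlap poorly, check with phosphatase-treated or knockout tissue and another total antibody before trusting a phospho/total ratio.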